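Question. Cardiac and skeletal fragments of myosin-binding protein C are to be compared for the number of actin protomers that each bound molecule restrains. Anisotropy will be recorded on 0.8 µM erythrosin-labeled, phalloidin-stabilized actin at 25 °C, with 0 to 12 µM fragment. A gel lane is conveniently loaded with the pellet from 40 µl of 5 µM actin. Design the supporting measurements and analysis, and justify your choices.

Model answer. The response is recorded in a dilute sample, whereas convenience favours measuring binding in a concentrated one. Linking them by calculation treats fitted parameters as true constants, when they may be valid only near the conditions that produced them.

For such fragments, limited evidence shows that occupancy at low actin can be about half that predicted, in one construct but not another, for reasons unknown. Overstating occupancy twofold roughly halves the fitted number of protomers restrained, and could create or conceal a difference between isoforms. Depletion must be allowed for, but cannot explain the shortfall, because ignoring it underpredicts binding.

Each fragment's occupancy must therefore be measured under the anisotropy conditions. Cosediment 250 µl samples at 0.8 µM actin, which supplies the required load, with identical label, phalloidin, buffer and temperature, from 0 to 12 µM fragment. Take v, the molecules bound per protomer, from these data alone. Convert anisotropy to angular amplitude θ and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 and θsat describe bare and saturated actin. Report n as the approximate number restrained, claiming cooperativity only if the curve clearly beats a straight line.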